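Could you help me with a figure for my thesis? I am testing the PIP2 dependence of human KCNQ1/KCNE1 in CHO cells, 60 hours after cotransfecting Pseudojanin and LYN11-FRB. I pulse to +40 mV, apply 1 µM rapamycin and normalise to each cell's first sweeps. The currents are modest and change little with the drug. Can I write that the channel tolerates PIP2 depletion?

First compare your cells, without rapamycin, against cells expressing phosphatase-dead Pseudojanin plus anchor. The enzyme works before recruitment and may already have erased most of your current, which normalising conceals.

Patch 10–25 fluorescent cells per group, keeping those with tiny currents. Two minutes after break-in, divide current by capacitance. Basal inhibition is 1 − (mean active density / mean dead density).

If densities match, compare your ratios with time-matched dead controls. If yours are lower, report that loss, because the ratios cover only leftover current. Results elsewhere are mixed, so check before concluding anything.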